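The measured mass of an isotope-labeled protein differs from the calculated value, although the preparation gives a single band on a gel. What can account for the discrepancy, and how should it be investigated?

Incomplete labeling or a calculation that assumes 100% enrichment is the likeliest explanation, especially if the mass is low. A gel cannot detect this or most small modifications. At 99% ¹³C/¹⁵N, a 10 kDa protein is already about 5–6 Da below its fully labeled mass, and unlabeled starter medium lowers it further. In deuterated proteins, exchangeable sites also revert to hydrogen in water.

First recalculate from the exact construct, including tag remnants and the stated isotope purity, and compare average with average or the same isotope peak in both. Then measure unlabeled protein and a standard in the same session. If the standard is off, recalibrate. If only the labeled protein is off, examine incorporation and the isotope masses used in the calculation. If resolved ¹³C/¹⁵N peaks miss a simulated pattern by a fraction of a dalton, recalculate with a direct centroid calculator such as emass, since MATLAB's isotopicdist can misplace peaks near full enrichment.

If both protein forms are off, the difference usually identifies the cause. Common losses are 131 Da for the initiator methionine (137 when ¹³C/¹⁵N labeled) and 2 Da per disulfide. Common gains are 16 for oxidation, 22 for sodium, 76 for mercaptoethanol and 178 for His-tag gluconoylation (slightly more when labeled). Desalting removes sodium, while reduction reverses disulfides and mercaptoethanol adducts.

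If the difference remains unexplained, sequence the plasmid and run a tryptic digest by LC-MS/MS. This can locate a mutation, truncation or modification, and the peptide isotope patterns give an independent measure of enrichment.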